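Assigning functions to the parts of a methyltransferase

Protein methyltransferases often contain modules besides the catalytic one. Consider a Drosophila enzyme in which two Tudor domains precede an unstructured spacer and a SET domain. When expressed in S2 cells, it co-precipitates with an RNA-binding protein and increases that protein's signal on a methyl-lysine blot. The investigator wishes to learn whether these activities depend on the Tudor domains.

The first construct should lack both Tudor folds while retaining the complete spacer and all other sequence. Both copies must go, since one may substitute for the other.

Two common alternatives can exaggerate dependence. Substituting conserved residues leaves a potentially misfolded module attached to the enzyme, where it may obstruct functions located elsewhere. Expressing only the SET region sacrifices any substrate contacts within the spacer.

1. Locate the edges of the Tudor pair from annotation or a structural model, and delete between them.
2. Express the product in parallel with wild type, an inactive SET mutant and empty vector, and verify similar enzyme abundance.
3. Assess co-precipitation and methylation independently.

Preserved activity demonstrates dispensability for that substrate at that expression level. Absent activity remains inconclusive until alternative boundaries have been tried and folding has been examined. Overexpression can conceal a contribution that matters at native abundance.

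Validated surface substitutions are useful afterwards for studying ligand recognition. They are the better starting point when a module is integral to the enzyme's structure.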